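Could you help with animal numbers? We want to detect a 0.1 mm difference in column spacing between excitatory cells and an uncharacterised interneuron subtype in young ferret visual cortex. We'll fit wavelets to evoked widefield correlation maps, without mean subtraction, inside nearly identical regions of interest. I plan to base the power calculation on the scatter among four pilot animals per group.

Before trusting that scatter, consider that one group may have no periodicity to measure. A best-fit procedure answers anyway, and can answer very consistently when every sample has the same boundary.

If your interneurons are correlated throughout the region, its edges will probably push the estimates high and cluster them. Your calculation would then recommend a small study that finds a significant but false difference in spacing.

Wavelets can produce tight, plausible values without columns, so validate the pilot first. Put a constant correlation into every animal's region, repeat the exact fit, and run a paired comparison with the real values in each group. Use the scatter only if both groups show repeating patches and separate from these nulls. If either doesn't, plan the next animals around establishing whether it has a measurable spacing at all.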